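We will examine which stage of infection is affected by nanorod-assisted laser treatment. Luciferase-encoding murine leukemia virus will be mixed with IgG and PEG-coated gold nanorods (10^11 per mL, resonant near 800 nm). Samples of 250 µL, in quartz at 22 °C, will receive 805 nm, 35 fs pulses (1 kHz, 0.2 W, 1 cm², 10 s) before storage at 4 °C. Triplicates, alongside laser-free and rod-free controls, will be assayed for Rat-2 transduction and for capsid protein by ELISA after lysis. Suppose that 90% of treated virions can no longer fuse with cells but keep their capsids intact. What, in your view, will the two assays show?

I want to check what each assay assumes about its sample. Luciferase transduction is built for ordinary vector particles on healthy cells, and it relies on every step from entry to expression. A virion that cannot fuse contributes nothing. PEG-coated rods should be well tolerated, and any modest effect of the rods or IgG is shared by the laser-free control, so signal should track functional virions within the linear range.

Capsid ELISA is built for detergent-lysed virus, and it needs only accessible, recognisable capsid protein. Do my treated particles provide that? Their capsids are intact by assumption, and lysis releases the protein whether or not the envelope can fuse. Gold could adsorb antigen or add colour, but PEG limits adsorption, and the rods are washed away before the plate is read. To mislead me, they would have to remove a substantial share of antigen only after irradiation, which seems unlikely.

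I also wonder about ordinary heating. The laser delivers 0.2 W for 10 s, or 2 J, and 250 µL of water takes about 1 J per degree. Even with complete absorption and no cooling, the sample rises only about 2 °C, to 24 °C. Inactivation within seconds would need a rise of tens of degrees, so I can dismiss bulk heating. Brief heating right at a rod's surface remains possible, but that would be part of the treatment's mechanism.

I expect transduction to fall to about 10% of the laser-free control, roughly a one-log drop, while capsid ELISA stays near 100%. Infectivity per unit of capsid therefore falls tenfold. That shows loss of function with capsid antigen preserved. It fits a fusion defect, although locating the block at fusion, as opposed to binding or a later step, would take binding and fusion assays.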